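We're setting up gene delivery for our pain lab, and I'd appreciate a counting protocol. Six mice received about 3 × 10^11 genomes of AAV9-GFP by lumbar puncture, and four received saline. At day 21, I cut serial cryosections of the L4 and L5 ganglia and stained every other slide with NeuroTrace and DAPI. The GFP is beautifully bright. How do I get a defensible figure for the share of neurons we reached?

Plan on two counting passes and a pathology check. With this dose and route, some of your brightest neurons may have no NeuroTrace signal, and some neurons may already be gone. A conventional count would hide both problems.

1. Code the slides, switch GFP off, and outline NeuroTrace neurons with visible nuclei. Their total is N.
2. Switch GFP on, at an exposure that leaves nuclei distinguishable. Tag additional nucleated cells of neuronal size and shape, keeping uncertain ones apart.
3. Set a single cutoff from the saline ganglia. Call the first-pass positives P and the tagged positives A.
4. Give 100 × (P + A)/(N + A) for each mouse, with 100 × P/N next to it. The correction hasn't been validated, and your own difference may be slight.
5. Log tight clusters of small DAPI nuclei without counting them as neurons, because satellite cells may have filled a lost neuron's place.
6. Stain the intervening slides with hematoxylin and eosin. Rate them blind as having no lesions, extra mononuclear cells, or nodules replacing neurons.

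If there is damage, report it and label your figure "percent of surviving neurons." If the tissue is healthy and A is nearly zero, NeuroTrace alone will do until you change dose, lot, transgene or timing.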